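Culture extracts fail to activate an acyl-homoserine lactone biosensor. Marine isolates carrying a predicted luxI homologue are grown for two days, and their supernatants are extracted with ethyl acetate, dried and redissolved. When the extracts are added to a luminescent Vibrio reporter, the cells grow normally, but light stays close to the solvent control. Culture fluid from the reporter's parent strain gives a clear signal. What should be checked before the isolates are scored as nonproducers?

Check reporter specificity first. Vibrio receptors, especially LuxN, detect a narrow range of AHLs, and the parent fluid only demonstrates a response to the native signals together. Retest with a broad-range Agrobacterium reporter such as NTL4(pZLR4), plus Chromobacterium CV026 for short chains.

Next check culture pH, since two-day marine cultures often turn alkaline, opening the lactone ring. Buffer near pH 6.5 to 7 and sample from late exponential phase onward. Acidifying existing supernatants to pH 2 overnight recloses the ring.

Test recovery by processing parent fluid and AHL-spiked medium, using ethyl acetate with 0.1% acetic acid. Also mix each extract with parent fluid to reveal inhibition.

Extraction leaves AI-2 behind, and without it a V. harveyi luxM luxS reporter read early may barely respond to AHL. Results vary between labs, so check whether extracts boost the response to 0.1 µM AI-2.

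If results remain negative, try LC-MS/MS or express the luxI homologue in E. coli, and report "not detected under these conditions".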